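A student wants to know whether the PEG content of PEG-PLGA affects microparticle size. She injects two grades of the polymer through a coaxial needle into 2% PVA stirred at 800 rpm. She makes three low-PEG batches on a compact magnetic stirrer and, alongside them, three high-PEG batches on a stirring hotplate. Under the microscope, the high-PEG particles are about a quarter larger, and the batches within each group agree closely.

**1. Can she attribute the difference to PEG content?**

She cannot yet, because polymer and stirrer changed together. Stirring breaks up the droplets, and two models at the same setting can give mean diameters about a third apart. That figure rests on little evidence, so she must measure her own instruments' effect.

**2. Her replicates agree, and if diameter scales as 1/rpm, the hotplate would have to run at an unlikely 640 rpm. Does either point clear the equipment?**

Neither does. All batches from one stirrer share its bias. The calculation treats rpm as a full description of agitation, although motor behavior, magnetic coupling and plate design may also matter.

**3. What should she do next?**

She should make three high-PEG batches on the compact stirrer, keeping the vessel, bar and needle fixed, and compare the grades there. To keep using both instruments, she should run both grades on each and fit log(mean diameter) = grade + stirrer + interaction, with batches as replicates. Until then, her report must say that both factors changed.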